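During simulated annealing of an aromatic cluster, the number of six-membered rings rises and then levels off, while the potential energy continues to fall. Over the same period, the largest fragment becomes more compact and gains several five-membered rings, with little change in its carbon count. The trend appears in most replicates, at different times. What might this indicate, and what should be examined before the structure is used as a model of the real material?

The fragment is probably curling into a bowl or partial cage. Pentagons introduce curvature, and closing edges removes dangling bonds, lowering the energy without adding carbon. Different onset times fit an activated rearrangement. Cross-linking into a disordered particle, or folding and stacking, could also make it more compact.

I would examine these in order:

- View structures across the change and track carbon coordination. Fewer edge atoms with pentagons moving into an sp² interior indicate curling, more four-coordinate carbon indicates cross-linking, and layers about 3.4 Å apart indicate stacking.

- Minimise those snapshots, since cooling alone lowers the potential energy.

- Compare hydrogen content and surroundings with the real material. Small, isolated, hydrogen-poor clusters tend to close, whereas hydrogen termination, neighbours or a substrate can keep them open. If you weakened C-H bonds or removed hydrogen to speed up fusion, you may have stripped the edges too far. Check whether bound hydrogen drops before the curling, and if so, repeat with a milder change.

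- Check flat and curved isomers with DFT or a second potential, because replicates share any force-field bias.

- Repeat with slower cooling and a lower peak temperature to see whether the shape depends on the schedule.

Use the structure if its curvature survives these checks and agrees with microscopy or pair distribution data. It may suit soot or non-graphitising carbon. For a flat graphitic material, rerun with realistic hydrogen content and density, since longer annealing alone will probably close it further.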